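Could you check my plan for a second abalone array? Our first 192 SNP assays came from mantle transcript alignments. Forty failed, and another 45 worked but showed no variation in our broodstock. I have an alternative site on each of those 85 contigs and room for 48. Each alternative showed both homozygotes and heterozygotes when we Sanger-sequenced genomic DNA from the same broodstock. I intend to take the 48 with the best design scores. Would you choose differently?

Ranking by design score can mislead when SNPs are only transcript predictions, because the score cannot tell whether a site really varies. A monomorphic result then warns that the contig's other candidates may rest on the same faulty reads.

Your alternatives, however, have already shown all three genotypes in genomic DNA from the target animals, so that doubt does not apply. Go ahead with your ranking, without penalising the 45 contigs. Check the Sanger traces for introns or variants under the new oligos, avoid the failed oligo positions, and order the best 48.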